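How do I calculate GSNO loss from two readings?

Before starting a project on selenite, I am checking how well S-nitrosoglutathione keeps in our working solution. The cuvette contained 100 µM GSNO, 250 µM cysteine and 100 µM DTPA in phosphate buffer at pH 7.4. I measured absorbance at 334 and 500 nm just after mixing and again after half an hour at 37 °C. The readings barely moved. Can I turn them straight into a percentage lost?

Best answer: Yes. Take A = A334 − A500 at each time and calculate 100 × (A_start − A_end)/A_start. Only minor loss is expected with DTPA present.

Two readings become unreliable when a thiol meets roughly 10 µM selenite or more. Secondary products can then raise the absorbance after GSNO has gone, even with A500 subtracted, so you would need spectra and the lowest point of a time course. Your cuvette contains no selenite, so those products cannot form. Report the percentage as the loss over 30 minutes.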